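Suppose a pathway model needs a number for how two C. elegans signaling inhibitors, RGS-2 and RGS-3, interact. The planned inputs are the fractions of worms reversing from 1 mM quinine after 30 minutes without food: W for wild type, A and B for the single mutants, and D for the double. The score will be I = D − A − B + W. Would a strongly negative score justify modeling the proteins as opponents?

Each fraction is measured at a time t off food, so I(t) = D(t) − A(t) − B(t) + W(t).

In these worms, A and B exceed W by 30 minutes, whereas D catches up at about 45. The lag alone therefore pushes I(30) negative. Likewise, avoidance of 10 mM quinine starts poor and becomes normal by 30 minutes in the singles, but at about 60 in the double.

Separating delay from opposition thus requires varying t. Measure all four strains with 1 and 10 mM at 10, 30, 45 and 60 minutes, and build the model from those curves.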